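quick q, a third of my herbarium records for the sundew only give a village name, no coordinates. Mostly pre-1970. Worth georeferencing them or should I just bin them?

Georeference them. A third is a lot to lose, and the older sheets may be your only evidence of populations on bogs that have since been drained.

Check GBIF first, since another herbarium may already have georeferenced a duplicate. Then group the rest by village so you look each place up once, using GEOLocate or GeoNames, with the county and the collector's other records to settle ambiguous names. Give each an uncertainty radius, often 2 to 5 km, and note how you derived it. The village is usually just the nearest named place, so the radius needs to reach the likely collecting ground. Old maps help with that, but don't move points onto the nearest bog if you'll be analysing habitat, as that builds in the answer.

For a range map, a 10 km atlas or a study of decline, most will be good enough. For a model at 1 km or finer with modern land cover, leave them out of the main fit, because both the place and the date will be mismatched. If that's your only aim and you have plenty of precise recent records, just do the villages that fill geographic gaps. For a coarse climate model, run it with and without them, taking extra care in hilly country, where a few kilometres changes the climate considerably.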